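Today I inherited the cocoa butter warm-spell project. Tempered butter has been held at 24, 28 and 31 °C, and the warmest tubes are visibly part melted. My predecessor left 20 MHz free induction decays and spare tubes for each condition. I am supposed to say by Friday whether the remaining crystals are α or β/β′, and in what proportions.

I cannot trust one curve per phase: misfitted β/β′ leaks into α and could reverse my answer at 31 °C. I'll record 100 µs of FID plus CPMG echoes and solve for non-negative amplitudes across fixed grids.

My α Gaussians, exp[−½(t/T)²], stay within 11–13 µs. Crystalline β/β′ gets 17–45 µs exponentials alongside sin(At)/(At) terms (A = 0.145–0.190 rad/µs), damped by exp[−½(Bt)²], with B fixed from tempered butter. Semisolid exponentials cover 50 µs–2 ms, and liquid ones continue to 1.2 s.

I'll normalise the class totals and doubt a few percent of α unless diffraction agrees.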